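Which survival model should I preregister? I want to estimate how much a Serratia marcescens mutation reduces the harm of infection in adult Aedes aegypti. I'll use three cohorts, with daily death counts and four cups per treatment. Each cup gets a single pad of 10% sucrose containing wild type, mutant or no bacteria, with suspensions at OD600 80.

The model depends on a design issue: your animals can take in nothing except through the dosing pad. Restricting supplies to force uptake can create a shortage that then shapes the measurement. Cutting glucose to help fibroblasts incorporate labelled galactose reportedly lowers labelling, probably by depriving the cells of energy and materials.

Your exposed mosquitoes have no clean drink, so you'd be attributing the cost of water restriction to infection. The control can't correct this, since its sucrose doubles as water.

Nor does it cancel between strains. On limited evidence, and for unknown reasons, water extends median survival by a few days with the wild type but nearly two weeks with an attenuated mutant, so you'd underestimate attenuation. Add a separate sterile-water pad, and retain matched no-water cups for every treatment. Then preregister a model with strain, water and their interaction, accounting for cup and cohort, and report the two conditions separately.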